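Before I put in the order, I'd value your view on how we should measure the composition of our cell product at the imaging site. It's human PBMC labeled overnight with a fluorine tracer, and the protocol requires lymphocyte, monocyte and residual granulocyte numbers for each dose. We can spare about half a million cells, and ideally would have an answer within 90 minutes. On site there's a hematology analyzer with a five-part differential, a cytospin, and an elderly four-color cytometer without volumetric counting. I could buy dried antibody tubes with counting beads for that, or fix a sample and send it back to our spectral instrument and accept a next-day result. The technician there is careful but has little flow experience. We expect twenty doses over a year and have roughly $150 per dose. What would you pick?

I'd buy the dried tubes with counting beads and use the on-site cytometer. Antibodies identify cultured, tracer-loaded cells more reliably than size or morphology, and the beads supply absolute counts within about an hour.

Use CD45, CD64, CD66b or CD15, and 7-AAD added fresh, after checking the lasers and filters. I'd choose CD64 over CD14 because overnight perfluorocarbon labeling can cut the CD14-positive fraction roughly tenfold, possibly through adherence or CD14 internalization. Before ordering, check that choice on paired labeled and unlabeled cells on your spectral instrument, adding CD14 and HLA-DR.

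Stain 100,000 to 200,000 cells in duplicate for 20 minutes, dilute, and acquire without washing to preserve the cell-to-bead ratio. Until you have pilot counts, plan for monocytes at 5% of their unlabeled frequency, so a 6% baseline needs 100,000 live events to count 300. Exclude granulocytes first, gate lymphocytes as CD45-bright, low-scatter cells negative for both lineage markers, and allow for higher side scatter in labeled monocytes.

This should fit $150 per dose, but check minimum orders and shelf life. For only twenty doses, liquid antibodies in standard bead tubes may be much cheaper than a custom dried panel. Give the technician a saved template, practice with reverse pipetting, and three to five labeled preparations to compare against your spectral instrument, then review the plots remotely on dosing days.

Run the hematology analyzer on those practice samples too. It may misclassify cultured cells, but if it agrees, it becomes the simpler routine choice. Keep a cytospin from each dose as a backup if the cytometer fails, and reserve shipping for confirmation or results that can wait until after dosing.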